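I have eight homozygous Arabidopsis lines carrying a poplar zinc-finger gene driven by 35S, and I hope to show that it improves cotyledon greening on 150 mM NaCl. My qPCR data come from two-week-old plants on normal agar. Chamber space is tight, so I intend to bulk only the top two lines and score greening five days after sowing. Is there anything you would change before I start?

Your RNA came from normal agar, while your phenotype will be scored on salt. Even a strong 35S line can lose much of its transcript under stress, so those two might hide a useful gene.

Spend a few plates on selection first. Sow all eight lines and wild type on 0 and 150 mM NaCl, and collect at least three separate pools apiece as greening gets under way. Verify that your references are steady across treatments, then take ΔCt as transgene Ct minus their mean Ct. Bulk the lines whose ΔCt is lowest on salt. Alongside greening, show the fraction retained, 2^−(ΔCt at 150 mM − ΔCt at 0 mM), with its replicate variation.

Should independent lines all lose expression, a lack of improved greening would be inconclusive. Check an unrelated reporter with your promoter and terminator. If it persists, look for matches to salt-induced Arabidopsis microRNAs and consider synonymous changes there. That remedy has thin support, so verify it by growing recoded, original and wild-type plants together on both media.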